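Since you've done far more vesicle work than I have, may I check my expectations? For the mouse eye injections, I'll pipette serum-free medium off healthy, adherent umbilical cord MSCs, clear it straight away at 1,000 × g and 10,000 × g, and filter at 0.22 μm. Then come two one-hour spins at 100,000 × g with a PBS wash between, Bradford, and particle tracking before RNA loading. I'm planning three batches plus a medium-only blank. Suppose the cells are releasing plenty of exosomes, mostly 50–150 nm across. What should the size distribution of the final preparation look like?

Picture one vesicle leaving a healthy cell. It drifts in the medium until we pipette it off, leaving its parent attached. It stays suspended through the prompt clearing spins and mostly slips through the filter.

Could endoplasmic reticulum fragments travel with it? Small ones would pellet alongside it, but reshaping our distribution would take substantial cell breakage. We haven't scraped or frozen the cells, and we remove floaters straight away, so these should be a minor population. A calnexin blot can check that, since size cannot.

Our vesicle is then pressed into a pellet twice, for an hour each time. It may stick to a neighbour or the tube, but its membrane generally survives, as it does the isotonic wash. With gentle, thorough resuspension, we expect some losses and a few clumps, with most vesicles still their original size. We measure before RNA loading can alter them.

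So we should see one main peak, roughly 100–150 nm, with most particles between about 50 and 200 nm and a thin tail of larger ones. Tracking reads hydrodynamic diameter and undercounts the dim, smallest vesicles, so it will skew a little high. The three batches should look similar, with far fewer particles in the blank.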